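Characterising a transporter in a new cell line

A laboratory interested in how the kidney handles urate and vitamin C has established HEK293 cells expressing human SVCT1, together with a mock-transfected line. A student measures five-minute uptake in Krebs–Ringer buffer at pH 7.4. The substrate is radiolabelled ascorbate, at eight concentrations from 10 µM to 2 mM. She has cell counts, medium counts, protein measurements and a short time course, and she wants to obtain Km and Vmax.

Data of this kind arise when cells accumulate labelled substrate for a fixed time and are then washed, lysed and counted. Each count combines transport by the introduced protein with background uptake and binding. As concentration rises, the transporter's contribution approaches a plateau, provided that enough substrate can be dissolved.

That condition is hard to meet when SVCT1 is studied with urate, which is needed at millimolar levels and dissolves poorly at neutral pH. Five-minute urate uptake by SVCT1 is about the same at pH 10 as at pH 7.4, so that series can be run in alkaline buffer after a tracer check. Here, however, the substrate is ascorbate, which is soluble far beyond 2 mM. There is no solubility obstacle, and alkali would hasten its oxidation. The student's buffer is appropriate, and the ordinary analysis applies.

1. Confirm from the time course that uptake is still linear at five minutes, and check that the ascorbate solutions were freshly prepared.
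2. Divide each well's counts by its protein in milligrams and by the incubation time in minutes. Divide again by the counts per microlitre of medium to obtain clearance in µL/mg/min.
3. Subtract the clearance of mock cells at the same concentration.
4. Multiply net clearance by the concentration in µM to obtain the rate in pmol/mg/min.
5. Fit v = Vmax × S/(Km + S) by nonlinear regression, where S is the ascorbate concentration, and inspect the residuals.
6. Check that the highest concentration is several times the fitted Km. If it is not, extend the series in the same buffer.
7. Repeat with independent cultures, and report both constants with confidence intervals.

The resulting values describe ascorbate transport at pH 7.4 and can be reported as they stand.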